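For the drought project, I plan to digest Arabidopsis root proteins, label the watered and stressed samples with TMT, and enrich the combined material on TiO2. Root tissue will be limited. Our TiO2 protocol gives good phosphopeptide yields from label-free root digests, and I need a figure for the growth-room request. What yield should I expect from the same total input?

I should allow for a lower yield. TMT-labeled phosphopeptides tend to pass through TiO2, as they can through Fe3+-NTA, so this is a risk to check in roots. A pure eluate and sensible ratios would not exclude it, because purity ignores what escaped and the channels disappear together. I will compare labeled and mock-labeled spare digest, re-enriching flow-throughs and washes to find the fraction each loses. I cannot assume the milder Fe3+-NTA load suits TiO2. My plant order will rest on recovery of labeled standards added before versus after enrichment.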